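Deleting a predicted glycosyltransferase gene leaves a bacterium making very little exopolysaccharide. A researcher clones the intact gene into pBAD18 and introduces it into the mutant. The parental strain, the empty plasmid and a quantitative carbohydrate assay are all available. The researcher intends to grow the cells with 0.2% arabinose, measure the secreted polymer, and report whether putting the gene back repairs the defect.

**1. The vector is multicopy and its promoter leaks. Why does that matter?**

Cells may already contain enough enzyme before arabinose is added. Full induction can create an excess that mimics the deletion, making the right gene look wrong. The uninduced culture is therefore the first test to read.

**2. How should the experiment be arranged?**

Give both parent and mutant either empty or gene-bearing plasmid. Split arabinose-free starters into glucose-free medium containing zero, 0.2% and, preferably, intermediate arabinose concentrations. Use growth curves to sample comparable phases, and express polymer per unit cell density. For every concentration, percent rescue equals 100 × (C − M)/(W − M). C denotes the gene-bearing mutant, M the empty-plasmid mutant and W the empty-plasmid parent.

**3. How are the outcomes interpreted?**

Consistent rescue without inducer counts even if induction abolishes it. Where inducing the gene harms the parent's production or growth, a negative result is uninformative. Partial rescue with an unharmed parent calls for more arabinose. Failure throughout calls for a single copy with its own promoter. How commonly excess enzyme interferes is unknown, so always check both conditions.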